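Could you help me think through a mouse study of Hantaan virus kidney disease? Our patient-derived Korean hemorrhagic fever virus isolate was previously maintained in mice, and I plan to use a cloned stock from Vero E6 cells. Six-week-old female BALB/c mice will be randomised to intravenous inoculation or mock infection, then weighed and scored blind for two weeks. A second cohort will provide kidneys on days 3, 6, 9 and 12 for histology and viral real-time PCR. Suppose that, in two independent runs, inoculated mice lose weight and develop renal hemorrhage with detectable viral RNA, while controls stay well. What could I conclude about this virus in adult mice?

Let's start with what each readout responds to. Weight falls with almost any systemic illness, histology shows escaped red cells whatever damaged the vessels, and PCR detects hantavirus RNA whether or not that virus caused the damage.

So we should imagine that the hantavirus is harmless and a passenger from mice or cell culture is responsible. We could still see sick, PCR-positive mice and healthy controls, and a second run with the same stock would agree. But the passenger would have to persist through Vero culture and cloning, which removes most unrelated agents, and then cause renal hemorrhage in immunocompetent adults. Mycoplasma or medium components are poor candidates for that lesion, whereas vascular leakage in the kidney is characteristic of human Hantaan disease. Contamination is therefore an unlikely explanation, and routine stock screening is a proportionate precaution.

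We should also ask whether the RNA could be leftover inoculum or virus in trapped blood. Leftover material should decline, so a rise across our time points would support replication. Blood could contribute to the signal, so we would need tissue staining to say which kidney cells are infected. Neither possibility explains away the hemorrhage.

We could reasonably conclude that this cloned isolate, given intravenously at this dose, causes illness and renal hemorrhage in six-week-old female BALB/c mice. That is notable because adult mice usually clear Hantaan virus with little disease, and it offers a model of one feature of the human illness. Given the mouse passage history, the conclusion belongs to this clone, and it does not establish renal failure or whether the injury is direct or immune-mediated.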